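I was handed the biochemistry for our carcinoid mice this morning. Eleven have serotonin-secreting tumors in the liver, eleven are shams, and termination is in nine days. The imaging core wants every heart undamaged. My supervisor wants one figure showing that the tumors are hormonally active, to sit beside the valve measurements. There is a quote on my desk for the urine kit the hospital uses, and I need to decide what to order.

I must measure serotonin itself in the urine. The hospital kit detects 5-HIAA, which can barely move in these mice even as their right valves thicken, so I could write off a working model.

I'll book individual metabolic cages for the last 24 hours, assay unconjugated serotonin and creatinine, and calculate ln(serotonin/creatinine). My figure will show that value against right valve volume, with shams marked, and no heart needs a needle.

Other labs don't all see this pattern, so I'll run 5-HIAA on spare aliquots to check how our animals behave.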